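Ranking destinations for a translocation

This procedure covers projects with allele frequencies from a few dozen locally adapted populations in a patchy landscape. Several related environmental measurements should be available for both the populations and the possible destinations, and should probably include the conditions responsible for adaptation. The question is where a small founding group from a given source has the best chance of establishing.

The usual approach puts every variable into one latent factor mixed model, but few populations and correlated predictors make its coefficients noisy enough to scramble rankings.

1. Fit one model per standardized variable instead, because double-counting often does less damage than that noise.
2. Assemble the effects into B, with L SNP rows and one column per variable, to retain cross terms.
3. Rank destinations by dᵀBᵀBd/L, where d holds scaled differences from the source. Smaller offsets predict better establishment.
4. Check stability by omitting each population, since support is limited to simulations.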